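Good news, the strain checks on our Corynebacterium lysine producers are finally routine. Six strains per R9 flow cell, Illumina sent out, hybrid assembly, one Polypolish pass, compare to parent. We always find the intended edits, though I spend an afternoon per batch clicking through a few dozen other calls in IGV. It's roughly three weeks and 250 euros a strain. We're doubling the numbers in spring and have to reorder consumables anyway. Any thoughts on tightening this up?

I'd move to R10.4.1 flow cells with the V14 rapid barcoding kit and aim to drop routine Illumina. R9 is being retired, and current nanopore data are generally accurate enough for strain checks. Aim for 60x to 100x with super accuracy Dorado basecalling. Twelve strains should fit on one flow cell, at very roughly 70 to 120 euros each, with results within a week.

Those few dozen calls are probably mostly residual assembly errors or mistakes in the parent reference. For R9 batches, run medaka once on the hybrid assembly, then NextPolish or your usual Polypolish. Medaka can add thousands of errors, but good Illumina coverage removes nearly all of them, and you can finish with far fewer than now, probably because long reads fix repeats that short reads can't. Try it on the parent and one old batch, and see whether the list shrinks.

Calls recurring across independently made strains point to artefacts or inherited differences, while unique ones may be real mutations. Polish the parent carefully once, then map reads to it, using Clair3 for small variants and Sniffles for structural changes. Filter out calls also seen in the parent's own reads, and keep a Flye assembly to check integrations and insertion sequence movement.

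Before switching to R10, run the parent and a few strains with existing Illumina data and check that they agree, especially in homopolymers and at methylated sites. Afterwards, reserve Illumina for strains going into production.

If you lack a GPU or the hands for twice the work, get a quote for outsourced nanopore genomes, which can cost about the same. Meanwhile, running breseq on your existing Illumina reads should shorten the IGV afternoon straight away.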